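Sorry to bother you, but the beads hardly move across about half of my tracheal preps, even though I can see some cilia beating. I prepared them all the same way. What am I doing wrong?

You may be doing very little wrong, as transport needs a continuous field of coordinated cilia and can fail while scattered cells still beat at a normal rate. My first suspect is patchy dissection damage, followed by mucus and fluid depth.

Focus on the cilia in a bad prep and compare it with a good one:

- If beating is patchy, the epithelium has probably been scraped, stretched or dried. Hold only the ends, keep it wet, open it with one cut and pin it loosely. In mouse trachea, plain saline or hours of chilling can also stop many cells, so dissect and hold in warm buffer containing potassium and glucose.
- If beating is vigorous but beads sit in clumps or strands, they're caught in stalled mucus. Rinse gently with warm buffer and add fewer beads.
- If beads move near the cilia but not higher up, the fluid is too deep. Use a consistent shallow layer and track just above the tips.
- If beating is slow everywhere, check for 37°C at the tissue, use a complete buffer such as HEPES-buffered HBSS and make sure no coverslip presses on it.

Next time, rest each prep warm for 20 minutes, rinse, and add 1 µm beads diluted about 1:1,000. Check several fields, since ciliation is naturally uneven, especially in mice. Note the dissection order too, in case the failures are those that waited longest.

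If transport is still unreliable, measure beat frequency and count beating cells per field alongside it, and exclude damaged preps by a preset rule, recording how many you drop.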